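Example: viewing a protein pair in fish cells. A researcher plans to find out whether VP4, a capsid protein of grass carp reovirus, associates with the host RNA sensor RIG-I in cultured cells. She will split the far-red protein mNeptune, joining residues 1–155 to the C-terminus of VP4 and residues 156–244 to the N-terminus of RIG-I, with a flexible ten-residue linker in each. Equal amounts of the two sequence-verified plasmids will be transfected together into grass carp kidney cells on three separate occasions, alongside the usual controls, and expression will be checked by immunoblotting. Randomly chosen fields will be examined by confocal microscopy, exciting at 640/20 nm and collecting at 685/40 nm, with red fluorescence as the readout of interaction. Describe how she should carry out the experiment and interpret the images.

Let's start with what makes a red photon here. We need a folded mNeptune barrel with a mature chromophore. Residues 1–155 contain the chromophore-forming sequence, but cannot mature it without the rest of the barrel, and residues 156–244 have no chromophore at all. Neither fusion should glow alone. Could the cells fool us? Their background would have to rival the reassembled protein, yet flavins and NADH are barely excited at 640 nm. We are on the long side of mNeptune's excitation peak, near 600 nm, so we lose some brightness, but healthy cells should be nearly dark. Untransfected and single-plasmid wells will show that directly.

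Now imagine that VP4 and RIG-I never associate. We could still get some red, because abundant fragments can meet by chance and reassembly is essentially irreversible. To mislead us, that background would have to approach the test signal, which is mainly a danger at high expression. Our usual controls should therefore include each fusion paired with an unrelated cytoplasmic protein carrying the complementary fragment, expressed at comparable levels.

So we can proceed as planned. We transfect modest, equal amounts of the plasmids, include a known interacting pair, and keep the cells at their normal temperature of about 28 °C, which suits fragment folding. At roughly 24 to 48 hours we confirm full-length fusions by immunoblot, counterstain nuclei and image the random fields, fixing the settings across all samples and comparing background-subtracted intensity per cell.

If the proteins associate, we expect cytoplasmic red fluorescence clearly above the unrelated pairs, with dark single-fusion wells. We read that as close association in cells, without claiming direct binding or kinetics, and support it by co-immunoprecipitation. If only the positive control lights up, we try swapping the tag positions before concluding that they do not associate.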